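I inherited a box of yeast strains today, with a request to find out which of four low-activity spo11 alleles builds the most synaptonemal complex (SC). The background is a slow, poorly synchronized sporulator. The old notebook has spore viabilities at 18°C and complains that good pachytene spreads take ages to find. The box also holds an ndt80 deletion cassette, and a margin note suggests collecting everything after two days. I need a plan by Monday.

The cassette would save microscope time, but what would I be measuring? A weak Spo11 probably goes on cutting while the cell waits in prophase. After two cold days, an allele that ordinarily manages an occasional stretch of SC could have some in almost every nucleus, while another might hardly budge. Treating all four alike would not protect their order. An arrested wild type would not warn me either, since its recombination changes little.

So I will leave the cassette in the freezer and build isogenic homozygous diploids with NDT80 intact and no other prophase block. Everything will stay at 18°C, because many of these alleles are cold sensitive and temperature drift could pass for an allele difference.

Each strain needs a pilot to find when Red1-positive nuclei and SC peak. I will bracket 30 hours, then harvest each at its own maximum.

I can match stages on the slide by staining Red1 alongside Zip1. Red1 builds through prophase and is gone by the first division. I will pick at least 100 nuclei per sample in that channel, searching extra spreads if necessary, and then look at Zip1. Zero or one line counts as no SC, since a polycomplex can resemble a line. Two or more count as partial, and lines throughout count as full. My table will give (partial + full) / Red1-positive nuclei and full / (partial + full).

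Before trusting the order, I will see whether it holds at the flanking time points and roughly follows crossing over in unarrested cells at 18°C. That calls for a physical assay or spo13 dyads, because choosing four-viable-spore tetrads can roughly double a severe mutant's apparent crossing over.

The cassette may still earn its place later, in a separate experiment beside NDT80 strains, asking which alleles can synapse when given longer.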